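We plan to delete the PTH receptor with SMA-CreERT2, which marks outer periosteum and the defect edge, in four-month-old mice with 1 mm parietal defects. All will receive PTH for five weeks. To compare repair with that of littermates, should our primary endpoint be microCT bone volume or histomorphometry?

Your deletion reaches only some of the tissue that a scan totals, and merging parts that respond differently drags an effect toward zero. Neurons firing at two opposite points of a stimulus cycle, for instance, look unresponsive once their timings are averaged. In your case, unaffected bone would swamp the deficit, making the receptor seem dispensable.

Choose histomorphometry. Roughly 60% of new bone grows along the dura, which this driver largely misses, so halving the rest lowers the total by only 20%, even before old bone is counted. Verify recombination in injured reporters given your deletion tamoxifen schedule. On central sagittal sections, trace new bone separately at the outer surface, leading edge and dural surface. Average per mouse, and prespecify the first two as your primary tests.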